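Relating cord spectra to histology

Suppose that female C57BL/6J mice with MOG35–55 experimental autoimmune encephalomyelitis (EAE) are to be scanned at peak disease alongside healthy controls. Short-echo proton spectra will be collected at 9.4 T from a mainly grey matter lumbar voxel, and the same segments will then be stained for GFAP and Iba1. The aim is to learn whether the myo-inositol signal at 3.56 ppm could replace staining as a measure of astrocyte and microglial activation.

Much of this signal is glycine, whose singlet overlaps myo-inositol. Expect fitted glycine to rise by about 30% at peak EAE. Myo-inositol may rise too, but it cannot be fitted reliably in most affected mice. The peak could therefore track staining without measuring glia.

Put both metabolites in the basis set. Attribute an increase to glycine, as the probable source, only if including it improves the fit and its estimates are reliable and separable from myo-inositol in both groups. Otherwise, report their sum. Keep the staining as your evidence of gliosis.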